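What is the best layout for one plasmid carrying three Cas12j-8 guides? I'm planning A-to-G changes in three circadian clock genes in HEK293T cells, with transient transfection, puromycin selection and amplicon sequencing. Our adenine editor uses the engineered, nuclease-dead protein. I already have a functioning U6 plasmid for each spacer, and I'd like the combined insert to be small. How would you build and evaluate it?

Use a plain array of direct repeats and spacers, and expect editing at all three genes.

It is tempting to put a tRNA or ribozyme at each junction. Purified Cas12j enzymes use the same RuvC site to cut DNA and to process arrays, so a dead editor looks as though it would need help. In transfected, selected HEK293T cells, though, three-spacer arrays work without those elements. Including them from the start just gives you more to build.

First, confirm that your editor contains endCas12j-8, the dead variant with five activity-enhancing arginine substitutions. Its editors beat those lacking the substitutions, often by severalfold or more.

Second, place your three working spacers behind one U6 promoter, with a direct repeat in front of each.

Third, choose the ending. An array finishing in one self-cleaving HDV ribozyme edits about as well as separate guides, for both adenine and cytosine editors. Editing stays efficient when you drop the ribozyme, although whether you give up some efficiency is unsettled. Since you want a small insert, begin without it.

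Fourth, transfect the array alongside a parallel culture receiving a mixture of your three single-guide plasmids. Give both the same amount of editor plasmid and the same total guide DNA, so that the three plasmids together equal the amount of array plasmid. Select and harvest them alike.

Fifth, sequence each locus and compare the two conditions at each target base. If the array is consistently lower at a base, it is costing you efficiency there. These percentages describe each site across the population, so don't report them as the share of cells with all three changes.

I would order the bare array now. If you'd prefer to begin with the layout already known to match your mixture, order the same insert with a single HDV ribozyme at its end.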